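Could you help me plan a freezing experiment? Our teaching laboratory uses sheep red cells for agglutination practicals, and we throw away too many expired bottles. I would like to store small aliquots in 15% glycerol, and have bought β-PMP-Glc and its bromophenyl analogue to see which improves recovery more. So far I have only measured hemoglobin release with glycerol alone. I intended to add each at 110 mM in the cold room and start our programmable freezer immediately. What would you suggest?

Let the cells stand with each additive for 10 minutes at room temperature before cooling, and optimize the two doses separately. Cold or omitted preincubation can make β-PMP-Glc damaging, with integrity some 10–20 percentage points under the glycerol control, whereas a short warm exposure can put it similarly far ahead. Slow uptake or membrane interaction might explain this, but the cause is unknown.

1. Establish the timing first. Test 0, 5, 10 and 30 minutes, at room temperature and on ice, in 300 µL aliquots. Give every combination a glycerol-only counterpart and offset your additions so that exposures are accurate. The 5–10 minute optimum is known only for β-PMP-Glc from one laboratory, so verify it for sheep cells and for the analogue.

2. Vary each dose upward and downward. Center β-PMP-Glc on 110 mM, bearing in mind that halving it can reverse its benefit and doubling it may also hurt. Center the analogue near 30 mM, as it can already be less effective at 55 mM.

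3. Seed ice at −5°C and wait five minutes. Continue at 1°C/min to −40 or −50°C, then store at −80°C. An early transfer acts like faster freezing, lifting the control and obscuring any advantage. Thaw a few companion tubes before transfer to see at which stage cells are lost.

4. Warm the aliquots at 37°C and work out percent integrity as 100 × [1 − (1 − H) × S / T]. Here H is fractional hematocrit, S is supernatant hemoglobin and T is total hemoglobin.

5. Compare the compounds at their respective best post-thaw conditions. Neither low toxicity before freezing nor small ice crystals can tell you which will preserve more cells.

6. Assay methemoglobin, because an intact cell can still contain badly oxidized hemoglobin.

Before stocking up for the term, confirm that the cells survive washing and agglutinate normally. Repeat the timing test if you change the aliquot size or cooling rate.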